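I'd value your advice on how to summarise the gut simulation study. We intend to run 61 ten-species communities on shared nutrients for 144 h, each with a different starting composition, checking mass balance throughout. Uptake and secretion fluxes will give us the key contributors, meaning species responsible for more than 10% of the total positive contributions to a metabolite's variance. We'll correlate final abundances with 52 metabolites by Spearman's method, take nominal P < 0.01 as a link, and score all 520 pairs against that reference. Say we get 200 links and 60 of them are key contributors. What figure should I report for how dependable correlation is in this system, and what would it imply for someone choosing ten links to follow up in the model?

I'd start from what someone using the correlations wants to know: given a link, how often is that species a key contributor? That is the positive predictive value, here 60 out of 200, leaving 140 false links.

I wonder whether the uncorrected cutoff could be creating those failures. But even if all 520 pairs were null, P < 0.01 would give only about five chance links on average. Dependence among tests makes that count more variable, but hardly makes it a plausible explanation for 140. Most are therefore real associations that don't reflect a major contribution, as I'd expect when species compete for nutrients and covary. A Benjamini-Hochberg correction at 5% would actually retain all 200, since its threshold at that rank is about 0.019.

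I also consider whether the 10% definition excludes some real but smaller contributors. It may, so I wouldn't call every false link metabolically inert. Still, the stated aim is to find key contributors, and the score measures exactly that.

I would report a positive predictive value of 30%, or equivalently that 70% of links are not key contributors, stating both thresholds. Sensitivity and enrichment over random guessing would additionally need the number of key contributors among the 320 unlinked pairs. Someone picking ten links without further information should expect about three key contributors and seven misses in this model. Choosing the strongest correlations might do better, but these totals alone don't show that.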